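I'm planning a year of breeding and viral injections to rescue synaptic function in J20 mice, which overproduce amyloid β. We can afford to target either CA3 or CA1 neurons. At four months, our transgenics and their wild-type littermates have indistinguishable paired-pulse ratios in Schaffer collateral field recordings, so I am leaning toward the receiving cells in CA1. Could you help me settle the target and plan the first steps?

Keep CA3 in contention until you have imaged its terminals. Matching ratios cannot clear them, since amyloid can raise release at low levels and lower it at higher ones. It can rise in J20 mice and fall in other models.

1. Compare FM1-43 unloading or pHluorin responses between genotypes at four months. These bypass postsynaptic receptors and should count most in your decision.
2. For corroboration, bathe both genotypes in 100 µM cyclothiazide, with matched solvent and duration, to block AMPA receptor desensitization. Wait at least 10 minutes, check for population spikes, and record intervals including 25 and 50 ms.
3. Take mean second slope over mean first. A lower ratio with stronger first responses in J20 slices suggests elevated release.
4. Include time-matched slices without cyclothiazide to learn what it does in your hands. Resting desensitization might hide elevated release, but that explanation is unreplicated, and reports conflict on whether desensitization normally reduces the ratio.

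If imaging shows abnormal release, a CA1-only rescue could miss part of the defect.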